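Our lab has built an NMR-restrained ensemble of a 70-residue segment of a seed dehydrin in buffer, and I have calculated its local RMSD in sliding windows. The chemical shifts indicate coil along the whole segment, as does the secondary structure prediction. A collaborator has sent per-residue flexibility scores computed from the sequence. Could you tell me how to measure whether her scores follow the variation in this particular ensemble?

Most people would start with a Spearman correlation between the scores and local RMSD, and that is right here. It becomes misleading in folded proteins, where simply distinguishing variable loops from steadier helices and strands earns credit, and a predictor must therefore outdo a ranking of those three states. Your segment is coil from end to end, which leaves no such credit available. Rank both profiles, give ties their mean rank, and take the Pearson correlation of the ranks. Report it with a scatter plot as agreement with this ensemble's spread.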